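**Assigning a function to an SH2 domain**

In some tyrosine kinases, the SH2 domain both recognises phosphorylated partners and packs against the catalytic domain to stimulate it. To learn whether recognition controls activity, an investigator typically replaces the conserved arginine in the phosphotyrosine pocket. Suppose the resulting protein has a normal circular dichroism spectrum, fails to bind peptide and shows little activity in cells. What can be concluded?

A requirement for binding does not yet follow. The substitution may also disturb the surface that stimulates the kinase, a change too local for circular dichroism to exclude. Record ¹H-¹⁵N HSQC spectra of the ¹⁵N-labelled wild-type and mutant SH2 domains under identical conditions, omitting ligand so that differences reflect the substitution itself. Map moved or missing peaks onto the active-state structure. Changes restricted to the pocket support a selective binding defect. Changes reaching the kinase contact leave the cause of inactivity unresolved, although they do not prove that the contact is weaker.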